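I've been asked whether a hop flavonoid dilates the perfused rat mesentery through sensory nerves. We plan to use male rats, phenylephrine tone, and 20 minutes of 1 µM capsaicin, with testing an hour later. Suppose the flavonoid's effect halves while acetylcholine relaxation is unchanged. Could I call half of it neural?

This subtraction credits one target with everything a treatment changes, so any coupled process gets counted too. In neurons, blocking one calcium channel can even raise calcium entry, because a linked potassium channel opens less and the spike widens.

My linked process, endothelial nitric oxide (NO), promotes dilation, so losing it would exaggerate the neural share. Capsaicin releases the peptide CGRP, which nearly eliminates stimulated NO within an hour, while prostanoids keep acetylcholine relaxation looking normal.

I can only say "capsaicin-sensitive" until I test NO separately. In companion beds, I'll try 100 nM acetylcholine under 10 µM indomethacin and 70 mM KCl. Then I'll compare the flavonoid after capsaicin and vehicle at matched phenylephrine tone, with indomethacin and 100 µM nitro-L-arginine present for at least 45 minutes. A surviving difference would support nerves.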